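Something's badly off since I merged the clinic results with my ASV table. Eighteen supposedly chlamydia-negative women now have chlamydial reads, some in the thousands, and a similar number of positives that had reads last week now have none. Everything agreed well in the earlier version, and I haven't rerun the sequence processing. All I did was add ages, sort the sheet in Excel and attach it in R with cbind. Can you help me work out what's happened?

Almost certainly your rows are misaligned. cbind joins by position and ignores sample IDs, so sorting the sheet attached clinic results to the wrong women. Similar numbers flipping in each direction is just what that produces, and your sequence data should be fine.

1. Confirm it by comparing the sheet's IDs with the ASV table's sample names, side by side in the merged object.

2. Check the sheet against the original clinic export. If Excel sorted only some columns, results may have separated from their IDs, which no join will repair. The safest course is to restart from that export and add ages in R from their source.

3. Check both tables for duplicate or unmatched IDs with anyDuplicated and setdiff. Watch for stray spaces, lost leading zeros and IDs converted to dates.

4. Match by ID. With samples as rows, use `meta <- meta[match(rownames(asv), meta$sample_id), ]`, then `stopifnot(identical(rownames(asv), as.character(meta$sample_id)))` before combining. Leave that check in the script.

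5. Tabulate clinic result against chlamydial reads again. Last week's agreement should return. If it doesn't, trace two or three flipped women through the old and new files to see where their values change.

Rerun anything made from the bad merge, since the other clinical variables will have been shuffled too.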